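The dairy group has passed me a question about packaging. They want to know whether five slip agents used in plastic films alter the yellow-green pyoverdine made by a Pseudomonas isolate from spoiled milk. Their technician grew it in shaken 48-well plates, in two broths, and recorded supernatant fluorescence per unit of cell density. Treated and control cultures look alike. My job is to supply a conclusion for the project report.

So far I can only speak for microplates. Both broths may have been short of oxygen, holding pigment down enough to obscure a sizeable inhibition. Support for such masking is limited and may not extend to this isolate, so I should test it directly.

The essential addition is a set of 250 mL flasks holding just 25 mL of one original broth, shaken near 180 rpm. I'll try all five agents at the top screened dose that spares growth. Parallel plates will share the inoculum, broth, solvent and temperature. Each format needs its own solvent controls and three independent cultures per treatment, harvested at comparable growth phases.

After subtracting blanks, including agent-only ones, I'll divide fluorescence by density and calculate treated/control ratios with confidence intervals. Dimmer plate controls would suggest that the wells limit production, although that alone would not implicate oxygen.

If both formats rule out a meaningful change, I'll say so and list the conditions. If they conflict, I'll report both and run a dose series where the response appears.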